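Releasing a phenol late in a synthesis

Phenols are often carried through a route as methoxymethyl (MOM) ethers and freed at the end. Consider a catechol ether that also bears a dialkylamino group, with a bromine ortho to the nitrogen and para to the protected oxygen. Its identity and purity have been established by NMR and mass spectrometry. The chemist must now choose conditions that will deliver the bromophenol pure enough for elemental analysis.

Use HBr, so that the acid matches the halogen on the ring. The customary methanolic HCl can both remove this bromine and replace it with chlorine, giving an impurity that may be hard to separate. Bromination of so rich a ring is probably reversible in acid. Chloride turns the released halogen into a chlorinating mixture, whereas bromide gives Br₂, which can restore the product.

Cool a 0.1 M solution in dry methanol to −60 °C and slowly add about 4 equivalents of acetyl bromide (0.30 mL per mmol), which forms HBr exothermically. Exclude hydrochloride salts and electron-rich scavengers. Stir for 30 minutes cold and about 12 hours at room temperature, confirm conversion, and evaporate to the hydrobromide without aqueous workup. Determine its HBr content by elemental analysis before calculating a yield.

The evidence is narrow and the mechanism unproven, so try a small portion first. Search by LC-MS for ions 44 units (chloride) and 78 units (debrominated arene) below the product's ⁷⁹Br ion, since proton NMR can conceal the chloride.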